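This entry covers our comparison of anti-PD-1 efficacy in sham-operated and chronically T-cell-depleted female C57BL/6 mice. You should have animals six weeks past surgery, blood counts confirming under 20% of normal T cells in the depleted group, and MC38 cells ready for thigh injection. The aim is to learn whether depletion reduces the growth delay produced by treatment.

1. Avoid relying on just-palpable tumors, because depleted mice can respond too.
2. Pilot anti-PD-1 against isotype in both hosts at several sizes, including 100–200 mm³, because other laboratories' results are mixed. Keep any size that separates the hosts.
3. If advanced tumors resist in shams, give all arms 12 Gy locally and cisplatin (4 mg/kg intraperitoneally) at 100–150 mm³. Give antibody (10 mg/kg) 2, 5 and 8 days later. This can reveal a benefit that depleted mice lack.
4. Confirm that shams benefit before scaling up, because supporting evidence is sparse.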